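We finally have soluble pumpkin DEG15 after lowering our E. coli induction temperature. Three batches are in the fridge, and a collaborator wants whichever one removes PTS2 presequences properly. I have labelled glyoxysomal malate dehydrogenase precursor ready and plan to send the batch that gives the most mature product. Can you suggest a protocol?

Change the deciding substrate first. Nonspecific cleavage also matures that precursor, so your winner might simply be the strongest general protease.

Make radiolabelled thiolase and glyoxysomal citrate synthase precursors and clear them at 50,000 × g for 20 minutes. Prepare the enzyme afresh and check it on a gel, as it deteriorates in the fridge. Use 10 µL each of enzyme and substrate at 30°C, reading at three hours and the next morning. Set up one series with 2 mM calcium plus calmodulin and another with 2.5 mM EDTA/EGTA. Include mature standards, buffer blanks and inactive DEG15.

A batch qualifies only if it turns both new precursors into discrete mature-sized bands that neither negative control shows. Any amount of malate dehydrogenase cleavage alone is a fail.

Warn your collaborator that none may qualify. Solubility does not guarantee native folding, and calcium with calmodulin may not restore specificity. Complementing a deg15 knockout plant is the fallback. This test lacks a proven recombinant positive control, so ask whether anyone can supply plant-derived dimer to validate it.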